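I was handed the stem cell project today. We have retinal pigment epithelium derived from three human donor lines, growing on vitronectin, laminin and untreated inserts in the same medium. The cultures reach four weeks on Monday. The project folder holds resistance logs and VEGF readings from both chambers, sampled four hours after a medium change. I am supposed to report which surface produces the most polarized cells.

Four hours is a short collection, especially with different materials under the cells. Coated cultures could show no basal excess, or even an apical one, while being properly polarized. If I simply sort the spreadsheet, I may recommend untreated inserts for the wrong reason.

I need a score from the cells themselves, so I will locate bestrophin-1, which should be basolateral. That means fixing membranes, cutting 10 µm frozen cross-sections, staining the protein and nuclei, and imaging near 63×. My score will be summed basolateral fluorescence per signal area divided by the same quantity apically. I am looking for values above one, and I will rank the surfaces on their three-line averages. Should the lines vary more than the surfaces, I will report a tie and decide on resistance, morphology and culture success.

I cannot assume that laminin, a reasonable default for pig cells, suits these lines. I will also check junctions and actin on spare pieces. VEGF goes in as supporting data, ideally repeated over 24 hours with chamber volumes accounted for.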